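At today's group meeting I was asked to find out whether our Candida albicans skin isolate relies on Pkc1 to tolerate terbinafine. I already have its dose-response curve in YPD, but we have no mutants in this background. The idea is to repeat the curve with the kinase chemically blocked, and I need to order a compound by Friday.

Normally I'd buy the more selective inhibitor, cercosporamide, but with terbinafine it can hide a real Pkc1 effect and reportedly even protects hypersensitive mutants. Its success with other ergosterol drugs guarantees nothing, because each pairing needs checking.

I'll order staurosporine, find the highest dose sparing about 90% of growth, and compare terbinafine MIC80 with and without it, normalizing each curve to its own antifungal-free control. Since the evidence is sparse, I'll check whether adding inhibitor improves growth at inhibitory doses. A lower MIC80 would implicate Pkc1, pending genetics, as staurosporine also blocks other kinases.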